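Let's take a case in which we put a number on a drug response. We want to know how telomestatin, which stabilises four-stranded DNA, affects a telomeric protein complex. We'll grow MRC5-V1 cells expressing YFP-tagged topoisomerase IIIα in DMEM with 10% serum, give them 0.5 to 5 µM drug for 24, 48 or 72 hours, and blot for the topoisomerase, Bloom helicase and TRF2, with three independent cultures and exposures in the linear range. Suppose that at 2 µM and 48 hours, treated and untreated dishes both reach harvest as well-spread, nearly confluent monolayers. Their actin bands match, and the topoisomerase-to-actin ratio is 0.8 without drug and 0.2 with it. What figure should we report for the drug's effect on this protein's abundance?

The band reports antibody binding to extracted protein that migrates at the expected size. Within the linear range, and with matching actin bands, the treated sample contains 0.2/0.8 = 0.25 times as much intact topoisomerase as the control.

Apoptosis could produce such a loss, because proteases in dying cells can remove a full-length band while actin persists. To explain this result alone, however, about three quarters of the harvested material would have to come from cells that had lost all their topoisomerase. Death on that scale would produce rounding, detachment and a thinned monolayer. Both dishes are instead well spread and nearly confluent. A small apoptotic fraction remains possible, but even 10% of cells losing the protein entirely would only lower the ratio from 0.8 to about 0.72. Similar confluence also makes a difference in culture density a poor explanation.

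Protein could also be hidden if the drug moved it into material discarded during extraction. That would require most of the enzyme to become insoluble or covalently trapped on DNA. Telomestatin acts by binding quadruplexes, and nothing given suggests trapping on that scale, while ordinary denaturing whole-cell lysis recovers noncovalently bound protein wherever it sits. If the drug merely displaced the enzyme from telomeres without changing its abundance, the ratio should therefore remain near 0.8.

The figure to report is a 75% reduction in actin-normalised topoisomerase IIIα, to 25% of the untreated level, after 48 hours at 2 µM telomestatin. This fourfold decrease applies to the YFP-tagged protein if that is the band quantified, and it holds whether the cause is reduced synthesis or faster degradation.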